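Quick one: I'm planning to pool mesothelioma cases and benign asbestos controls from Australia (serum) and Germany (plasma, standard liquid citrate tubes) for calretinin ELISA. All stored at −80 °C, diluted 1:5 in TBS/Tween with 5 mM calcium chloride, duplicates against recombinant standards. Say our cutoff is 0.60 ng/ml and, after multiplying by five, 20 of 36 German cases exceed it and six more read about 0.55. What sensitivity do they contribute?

The direct count is 20 of 36, or 56%, but that assumes serum and citrate plasma are on the same scale. With six cases just under the cutoff, even a modest difference between the tubes would matter.

Standard liquid citrate tubes hold one part anticoagulant to nine parts blood, and that liquid stays in the plasma. At a haematocrit of roughly 40%, 9 ml of blood supplies 5.4 ml of plasma, which becomes 6.4 ml with the citrate. The German samples therefore start at about 84% of their original concentration. Serum has no such dilution, and multiplying by five only undoes your bench dilution.

Correcting by roughly 1.19 takes 0.55 ng/ml to about 0.65, so those six cases cross the cutoff. Put another way, 0.60 in serum corresponds to about 0.51 in citrate plasma. They would still cross at a haematocrit of 30%, where the corrected value is about 0.64, although ordinary assay scatter could move an individual sample either way.

Citrate also binds calcium, which matters for calretinin's fold. After dilution, however, you have roughly 3.5 mM citrate against at least 4 mM calcium, leaving ample free calcium for the protein.

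Apply the volume correction to all German samples before pooling, using individual haematocrits if you have them. That includes the controls, since some may also cross and lower specificity. Check the remaining ten cases for values above about 0.51, and confirm the factor with paired serum and citrate samples if possible. If 0.60 was derived from the uncorrected pooled data, derive it again after correction.

Taking 0.60 as a serum cutoff, the German cases contribute about 26 of 36, or 72% sensitivity, with a rough 95% confidence interval of 56–84%.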